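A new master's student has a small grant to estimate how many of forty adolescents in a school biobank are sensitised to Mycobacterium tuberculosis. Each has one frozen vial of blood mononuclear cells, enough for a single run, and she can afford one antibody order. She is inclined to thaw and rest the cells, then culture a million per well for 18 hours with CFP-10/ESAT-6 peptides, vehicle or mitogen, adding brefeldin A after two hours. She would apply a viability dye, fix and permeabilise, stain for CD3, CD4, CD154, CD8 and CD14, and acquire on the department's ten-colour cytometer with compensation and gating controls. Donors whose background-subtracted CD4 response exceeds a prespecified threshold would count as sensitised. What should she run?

A million mononuclear cells should yield roughly 100,000 to 200,000 acquired live CD4 cells after culture and staining. In a sensitised adolescent, perhaps 0.02 to 0.2 percent will respond to CFP-10/ESAT-6, giving 20 to 200 events per 100,000. That is enough to count, provided the vehicle well is nearly empty.

With CD154 alone, it may not be. Some unstimulated CD4 cells contain CD154, and intracellular staining after overnight culture could plausibly give a background of 0.1 percent or more. Subtracting one count of about 100 from another carries a sampling uncertainty of roughly 28 events either way at 95 percent confidence, before any variation between wells or in gating. The exact background is uncertain, and CD154 alone has performed well in some labs and poorly in others, but weak true responses could easily fall within that noise. A strict threshold would miss them and a lenient one would admit unsensitised donors, with each error shifting the estimate by 2.5 percentage points. Mitogen responses are too large to reveal this problem.

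Requiring a cytokine in the same cell should reduce background to a handful of events while retaining much of the specific response. Interferon gamma suits these antigens, and the protocol already includes the secretion block and permeabilisation it needs. Some donors may respond without making it, but that is a smaller risk than ambiguous calls on irreplaceable vials.

The remaining choices hold up. Brefeldin A keeps CD154 off the surface, which is harmless because staining follows permeabilisation. BCG lacks both antigens, so vaccination should not create positives. Sixteen hours of brefeldin will cost some viability, but the dye and CD14 stain exclude dead cells and sticky monocytes.

She should run the planned assay with a brightly labelled interferon gamma antibody added to her single order, using seven of the ten colours, and prespecify her threshold on background-subtracted CD4 cells positive for both CD154 and interferon gamma.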